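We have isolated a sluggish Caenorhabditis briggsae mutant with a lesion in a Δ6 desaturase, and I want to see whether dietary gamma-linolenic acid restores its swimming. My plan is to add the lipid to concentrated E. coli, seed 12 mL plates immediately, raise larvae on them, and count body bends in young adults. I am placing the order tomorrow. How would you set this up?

Order methyl gamma-linolenate. In C. elegans fed this way, a free fatty acid can fail where its methyl ester rescues, so the acid alone could make a needed lipid seem irrelevant.

For each plate, stir 6 µL of 100 mM ester in ethanol into the bacteria just before seeding, giving 50 µM over the agar. This is an extrapolation to your species and lipid, so try several doses beside free acid and solvent controls. If swimming stays poor, check washed animals for the lipid or its products before drawing conclusions.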